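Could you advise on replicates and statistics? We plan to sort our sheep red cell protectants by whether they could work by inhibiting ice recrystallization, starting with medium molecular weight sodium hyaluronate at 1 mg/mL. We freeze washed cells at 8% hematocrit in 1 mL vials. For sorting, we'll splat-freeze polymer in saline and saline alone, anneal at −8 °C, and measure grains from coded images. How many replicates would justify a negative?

Biased selection of crystals is the usual concern, but coding the images keeps the scorer from favouring either group. What affects your statistics more is that the sample being measured lacks an ingredient of the mixture being explained. Components can change one another's behaviour, and replicating a measurement on one of them only gives a more precise account of how it acts alone.

Your missing ingredient is the cells. This hyaluronate leaves grain size essentially unchanged in saline, yet with sheep red cells near your density it gives grains roughly 40% smaller, for reasons that remain unsettled. You could therefore get a very convincing negative and file the polymer in the wrong class.

An additive that is inactive alone can still inhibit with cells present, so spend your replicates on four groups: saline, polymer, cells, and polymer plus cells. Match both cell groups at 8% hematocrit, and prepare each group independently at least three times. After 20 minutes of annealing, average the ten largest crystals per field to obtain G.

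Then run a two-way analysis of variance on log G and examine the interaction. If G(polymer + cells)/G(cells) is clearly below both one and G(polymer)/G(saline), report cell-dependent inhibition that may contribute to protection. Reserve your negative class for additives whose two ratios both stay close to one.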